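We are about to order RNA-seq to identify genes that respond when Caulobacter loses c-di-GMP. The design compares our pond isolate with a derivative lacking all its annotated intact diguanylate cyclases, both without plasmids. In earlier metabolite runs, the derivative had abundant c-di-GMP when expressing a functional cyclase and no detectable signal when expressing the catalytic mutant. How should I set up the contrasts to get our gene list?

Before sequencing, establish that your two strains differ in c-di-GMP. The nondetect came from cells making dead cyclase, which can deplete an otherwise roughly normal pool. Without that protein, your derivative might resemble wild type, and the contrast would miss the genes you want.

Measure c-di-GMP in wild type with empty vector and in the derivative with empty vector, functional enzyme or mutant enzyme, all under matched conditions. Read the baseline from the empty-vector derivative, then confirm it in the plasmid-free cultures you intend to sequence.

If only wild type gives a signal in those cultures, run your planned contrast and state the detection limit.

If the derivative retains a pool, examine its cyclase pseudogenes. A catalytic domain lying after a premature stop can still be translated. Test candidates by expression, delete those with activity, and remeasure against the immediate parent. Then contrast wild type with a verified low strain. Avoid substituting the mutant-expressing strain, since the protein could change transcription itself.

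Support for these complications is thin and varies between laboratories, so check before rebuilding anything.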